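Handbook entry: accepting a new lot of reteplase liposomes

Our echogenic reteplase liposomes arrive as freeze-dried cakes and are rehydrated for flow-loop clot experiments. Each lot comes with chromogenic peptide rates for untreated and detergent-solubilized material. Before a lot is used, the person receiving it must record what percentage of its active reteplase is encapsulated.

These membranes were freeze-dried and may admit small substrates, so untreated rates can include encapsulated enzyme.

1. Add increasing PAI-1 to intact samples until activity plateaus, because this protein silences only exposed reteplase.
2. Record 100 × plateau rate/untreated rate. The apparently failed inhibition represents the encapsulated share.
3. Repeat after adding 0.5% Triton. Activity should almost disappear, showing that membranes provided the protection.
4. Compare Triton's effect on liposomes and free reteplase without inhibitor, because tPA findings vary among laboratories and may not transfer. A larger rise with liposomes warns that step 2 reads low.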